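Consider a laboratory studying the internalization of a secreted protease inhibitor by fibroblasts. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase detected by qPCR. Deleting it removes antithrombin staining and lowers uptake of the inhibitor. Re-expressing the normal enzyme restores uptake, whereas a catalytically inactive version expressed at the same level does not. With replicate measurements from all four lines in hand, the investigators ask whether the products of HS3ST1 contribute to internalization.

A hurried report might call these cells free of 3-O-sulfate, which the data cannot establish. Antithrombin detects only some 3-O-sulfated motifs, and others may persist when no further isoform is detectable. That gap matters whenever a conclusion depends on the modification being absent, as when unchanged uptake is used to declare it unnecessary.

The present conclusion makes no such assumption. Uptake fell when the enzyme was removed and returned only when its catalytic activity was restored. Whatever 3-O-sulfate remains in the knockout, the products that were lost made a difference. The ordinary reading is therefore correct, and mass spectrometry is not needed to support it.

Proceed with the standard analysis. Subtract background, express uptake relative to parental cells within each experiment, and estimate two differences with confidence intervals: knockout versus parental, and active versus inactive rescue. Report that HS3ST1 products contribute to internalization. The uptake that persists in the knockout should simply be reported, without assigning it to a route independent of 3-O-sulfation.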